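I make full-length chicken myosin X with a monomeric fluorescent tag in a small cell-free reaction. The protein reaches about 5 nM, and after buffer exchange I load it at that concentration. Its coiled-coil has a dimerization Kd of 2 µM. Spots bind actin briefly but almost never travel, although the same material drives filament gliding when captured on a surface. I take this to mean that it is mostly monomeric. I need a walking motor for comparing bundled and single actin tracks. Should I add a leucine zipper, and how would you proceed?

Yes, a forced dimer is reasonable. An equilibrium calculation can underestimate runs when a motor has just been diluted from a stock well above its Kd, because dimers formed in the stock may survive into the chamber. Your protein has never been above about 5 nM. It has no store of dimers to carry over, and faster loading would gain nothing.

1. Use the ordinary calculation. Free monomer is M = (Kd/4)(√(1 + 8C/Kd) − 1), and the dimeric fraction is 1 − M/C. With C = 5 nM and Kd = 2,000 nM, about 0.5% of chains are paired. That fits your scarcity of runs.

2. Design the fusion to preserve native geometry. Keep the complete antiparallel coiled-coil, follow it with a flexible linker of about twenty residues, and then add a zipper that stays paired at your working concentration. A poorly placed zipper can cost half the speed or more on bundles, which would distort your comparison.

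3. Retain a strictly monomeric tag at the head end. Check pairing through spot brightness and two-step bleaching, remembering that some tags will be dark.

4. Prepare chambers with fascin bundles and with single filaments. Start at 30 °C with 50 mM KCl and 1 mM ATP, and record at 5–10 frames per second for a few minutes. Expect runs lasting a few seconds.

5. Measure speed, run length and runs per actin length per minute on each track. Lower ATP to about 2 µM to resolve steps.

6. Validate speed and steps against full-length protein on both tracks before calling the behavior native. That reference will need a separate, concentrated preparation or existing full-length data collected under matching conditions. Until you have it, report your results as properties of the fusion.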